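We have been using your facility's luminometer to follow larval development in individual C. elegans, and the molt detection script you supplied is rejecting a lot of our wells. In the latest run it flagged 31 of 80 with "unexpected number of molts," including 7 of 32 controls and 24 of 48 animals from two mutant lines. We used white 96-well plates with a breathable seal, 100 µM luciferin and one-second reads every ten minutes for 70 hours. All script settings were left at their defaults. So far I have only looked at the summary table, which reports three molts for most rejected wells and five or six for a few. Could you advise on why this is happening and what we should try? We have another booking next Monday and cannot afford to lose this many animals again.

The likeliest cause is that the default settings are miscalling dips, since the script also rejects 22% of your controls. The higher rate in mutants may reflect slower development or a real phenotype. Many wells should be recoverable by reanalysis.

Before Monday, plot the rejected traces with the called molts marked, alongside a few accepted ones, and sort them as follows:

1. If four dips are visible but only three were called, make the threshold less strict or shorten the minimum molt duration. The dim first molt is easily missed.
2. If three dips are widely spaced and the recording ends before the fourth finishes, extend the run to about 90 hours.
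3. If five or six were called, look for one dip split in two, or noise before hatching or in adulthood. Merge adjacent calls and restrict the analysis to larval development. Overlapping patterns suggest two animals in the well.
4. If there are clearly three or five molts, or the animal arrests, keep that as a result and confirm it by microscopy. Filtering for four could discard your phenotype. If a steep rise replaces the fourth dip, don't score it as three molts or bursting yet. In some lin-28 strains this marks a fourth molt with unshed pharyngeal cuticle. Your lines may differ, so check the mouth and vulva of animals recovered from such wells.

Tune the settings on hand-scored controls, then apply them to all genotypes, scoring by hand if necessary. For Monday, ask for the longer slot, confirm one animal per well, spread genotypes across the plate and inspect the worms before discarding it.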